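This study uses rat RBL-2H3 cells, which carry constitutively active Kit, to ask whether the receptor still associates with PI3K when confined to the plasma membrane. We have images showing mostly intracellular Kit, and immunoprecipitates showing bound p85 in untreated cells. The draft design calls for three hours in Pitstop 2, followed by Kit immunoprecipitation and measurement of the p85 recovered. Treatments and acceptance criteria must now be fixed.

Block clathrin-mediated and raft-dependent uptake together, and verify that mature Kit is preserved before interpreting any immunoprecipitate. With only the clathrin route closed, mutant Kit appears to enter a filipin-sensitive route, where it is more heavily ubiquitinated and is visibly depleted within three hours. Recovering less p85 could then simply mean that less receptor remained.

1. We will dissolve both drugs in DMSO, making the filipin fresh and shielding it from light.
2. Parallel cultures for microscopy and lysis will receive vehicle, 50 µM Pitstop 2, 1 µg/mL filipin, or both drugs added simultaneously. The drugs will remain for three hours at 37 °C.
3. Microscopy samples will be fixed for 20 minutes in 4% paraformaldehyde, permeabilised, and stained for Kit and transferrin receptor.
4. Input lysates will be blotted for both receptors and total p85, separating mature Kit at about 160 kDa from immature Kit at about 145 kDa. Transferrin receptor can itself fall under clathrin blockade, so input p85 will be the loading control.
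5. We will divide mature Kit by input p85 and express that ratio relative to vehicle. We expect a decrease with Pitstop 2, little change with filipin, and recovery with both.
6. Retention will be accepted only if Kit outlines the plasma membrane and its mature band is preserved. Blocked transferrin uptake demonstrates neither.
7. Once those criteria are met, we will compare bound p85 per unit of precipitated Kit. The filipin-only samples will reveal effects of cholesterol disruption.

Evidence for rescue is thin and comes from mouse cells, and findings vary between laboratories. We will therefore complete the four-condition comparison in our rat cells first. If the band is not rescued, we will titrate filipin while monitoring membrane integrity, and examine whether serum is sequestering the drugs.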